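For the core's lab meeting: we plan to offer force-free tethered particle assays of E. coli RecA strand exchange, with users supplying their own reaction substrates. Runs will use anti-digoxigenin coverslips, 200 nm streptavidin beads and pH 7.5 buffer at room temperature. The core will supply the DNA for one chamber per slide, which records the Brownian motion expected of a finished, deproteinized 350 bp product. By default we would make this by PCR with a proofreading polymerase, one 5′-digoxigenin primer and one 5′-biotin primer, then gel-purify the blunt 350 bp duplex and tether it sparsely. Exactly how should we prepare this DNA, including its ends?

Your reference needs to match the mechanics of a finished product, which after deproteinization is ordinary duplex DNA. Its Brownian motion depends mainly on length, bead size, attachment and buffer, so it does not matter that a polymerase made it instead of RecA.

The ends could matter if this DNA had to take part in exchange, where overhangs and the position of the labelled strand affect initiation and what stays tethered. Your users supply those substrates, however, and this chamber only reports the motion of bare duplex. Their products might retain a nick or a short tail, but these should generally cause small shifts, and no single core standard could reproduce every design. A product with a long single-stranded segment would need its own reference in any case.

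The two 5′ labels lie on opposite strands at opposite ends, so base pairing holds the tether together. A 350 bp duplex will not separate at room temperature in ordinary assay salt without applied force. A proofreading polymerase leaves blunt ends, and its 3′ exonuclease does not remove the 5′ labels. Gel purification removes free primers and primer dimers that would compete for binding sites or create short tethers.

The contour length is about 120 nm, a little over two persistence lengths. That is short beside a 200 nm bead, but within the working range of tethered particle measurements, and the effect of the nearby surface is part of what your reference should capture. Sparse tethering keeps double attachments uncommon.

I see no appreciable risk that calls for different ends or extra processing. Go ahead as planned with one 5′-digoxigenin primer, one 5′-biotin primer and proofreading PCR, then gel-purify the blunt 350 bp duplex and tether it sparsely.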